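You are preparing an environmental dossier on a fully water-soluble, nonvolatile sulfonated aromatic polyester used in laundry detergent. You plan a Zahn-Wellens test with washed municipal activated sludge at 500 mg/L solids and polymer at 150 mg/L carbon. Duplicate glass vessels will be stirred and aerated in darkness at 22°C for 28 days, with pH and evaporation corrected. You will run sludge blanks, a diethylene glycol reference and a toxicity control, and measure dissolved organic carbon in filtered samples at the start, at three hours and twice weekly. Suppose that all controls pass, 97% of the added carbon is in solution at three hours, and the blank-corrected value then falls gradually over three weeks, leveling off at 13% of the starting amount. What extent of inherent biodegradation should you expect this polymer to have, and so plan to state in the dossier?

A fall to 13% means that 87% of the added carbon has left the filtered solution, and I need to know where it went. The polymer is nonvolatile, darkness excludes photolysis, and evaporation and carbon from the sludge are corrected. The reference and toxicity controls show an active, uninhibited inoculum. With 97% still dissolved at three hours, rapid adsorption is small too.

That early sample, however, describes the intact polymer meeting fresh sludge. It says little about the following three weeks. A gradual decline fits microbial adaptation, but it also fits slow uptake into flocs or a slow chemical change that ends in precipitation. Simple adsorption seems unlikely to explain everything, since about 130 mg/L of carbon would be a very heavy load for 500 mg/L of solids. Precipitation has no such capacity limit.

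Could this particular polymer become insoluble? Its sulfonate groups hold an otherwise rather hydrophobic aromatic backbone in water. Cutting ester bonds could release soluble sulfonated pieces and leave poorly sulfonated segments that aggregate or stick to sludge. My filter would remove those, and I would count them as gone while their rings remained intact. The final 13% could simply be the resistant sulfonated fraction. Conversion to carbon dioxide and biomass could draw the same curve, and diethylene glycol cannot help me choose between them. Yet in one case the material is destroyed, while in the other it travels to farmland with sewage sludge.

Substantial biodegradation is plausible, but I cannot defend expecting 87%. That figure is roughly a ceiling, and the true extent could lie far below it, even though the curve passes the usual 70% criterion. I will plan to state 87% elimination of dissolved organic carbon in the Zahn-Wellens test, with little initial adsorption and the extent of biodegradation undetermined. Before putting a biodegradation percentage in the dossier, I will measure carbon dioxide evolution with comparable sludge and its own blanks, allowing for some degraded carbon to remain as biomass.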